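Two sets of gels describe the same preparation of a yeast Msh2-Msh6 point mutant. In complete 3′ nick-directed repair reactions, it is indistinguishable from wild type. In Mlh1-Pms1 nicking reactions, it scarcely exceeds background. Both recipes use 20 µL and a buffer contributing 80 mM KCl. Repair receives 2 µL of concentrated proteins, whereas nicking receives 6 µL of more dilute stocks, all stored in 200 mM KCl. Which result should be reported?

The unequal protein volumes put these assays at different salt concentrations. Amounts of salt add, so total KCl = Σ(concentration × volume)/reaction volume. Repair contains 80 + (200 × 2)/20 = 100 mM, while nicking contains 80 + (200 × 6)/20 = 140 mM.

At salt concentration s, write the wild-type signal as W = B + A(s), where B is background and A is activity. The mutant gives M = B + r(s)A(s), where r is its relative function. Rearranging gives r(s) = (M − B)/(W − B).

Normalizing thus cancels the shared response to salt but leaves any extra sensitivity of the mutant. Consequently, r(100) can equal one while r(140) is small. An endonuclease-dead control only establishes that A requires Mlh1-Pms1, and says nothing about how r varies.

Because assay and salt changed together, the missing conditions must be measured. Run repair at 140 mM and nicking at 100 mM alongside the originals, with wild type, at least three times. If both outcomes reverse, report a salt-sensitive defect, giving each ratio with its concentration. Support for these particular concentrations is limited, so verify that wild type remains fully active at the higher one.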